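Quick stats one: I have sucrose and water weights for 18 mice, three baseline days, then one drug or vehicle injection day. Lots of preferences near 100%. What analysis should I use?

Use beta regression on injection-day preference, with treatment as the predictor and baseline preference as a covariate. It respects the 100% ceiling and the shrinking variance near it. I'm assuming each mouse received either drug or vehicle, so you have 18 independent observations.

1. Subtract spillage using empty-cage bottles, if you have them, and calculate preference as sucrose intake divided by total intake. Set slightly negative intakes to zero, and apply the same rule for leaks or negligible drinking to both groups.

2. Pool each mouse's three baseline days into one preference. If the first day clearly reflects learning, use the last two for everyone and say so.

3. Beta regression cannot take exact zeros or ones. If you have a few, transform all preferences as (p × 17 + 0.5)/18, where p is the proportion.

4. In R, fit betareg(test ~ treatment + qlogis(baseline)). Report the adjusted difference in percentage points with its 95% confidence interval, which emmeans can provide, and plot every mouse from baseline to test.

5. Analyse sucrose, water and total intake in grams too, each with a linear model containing treatment and its own baseline. Near the ceiling, a mouse can halve its sucrose intake while barely changing its preference. Conversely, a first injection just before a short test can raise water intake, lowering preference with sucrose unchanged. If water rose in both groups, suspect the injection and retest after habituating with daily vehicle injections.

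With this sample size, beta regression p-values can be optimistic, so check the result with a permutation test on each mouse's change from baseline, shuffling the treatment labels. Make that your main analysis if many values are exactly 100%. If you work in Prism, a Mann-Whitney test on those changes is a reasonable simple alternative. If whole cages shared bottles or were assigned treatment together, the cage is your unit of analysis.

Should both groups stay near 100%, the test may have been too easy to reveal a modest effect. Next time, pilot a weaker solution, around 0.5 to 1% sucrose, and give each mouse both treatments in counterbalanced order.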